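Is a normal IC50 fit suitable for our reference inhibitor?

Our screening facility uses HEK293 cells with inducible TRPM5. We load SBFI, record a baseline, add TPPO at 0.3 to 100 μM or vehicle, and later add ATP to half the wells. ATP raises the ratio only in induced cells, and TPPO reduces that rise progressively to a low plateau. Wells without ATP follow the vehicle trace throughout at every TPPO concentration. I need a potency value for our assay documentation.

Yes, fit it normally. The case to worry about is an inhibitor that changes the readout without any agonist. TPPO does this at 500 μM in HGT-1 cells, where it produces a caffeine-sized SBFI rise and approximately doubles the signal when given with caffeine, masking a largely TRPM5-dependent response. Nicotine's baseline effect and 9-phenanthrol's spectral overlap cause related difficulties, which is why channel involvement in that setting is tested by knockdown.

Your unstimulated wells track vehicle across the whole dilution series, so TPPO is contributing no signal of its own and you have no reason to redesign the assay.

Choose one fixed time after ATP addition. At each concentration, subtract the ratio without ATP from the ratio with ATP. Divide by the corresponding difference in vehicle wells and multiply by 100 to obtain percent activity remaining. Fit a four-parameter logistic curve against log concentration for each independent run, and document the geometric mean IC50 with its confidence interval. Include the cell line, ATP dose and read time, since potency depends on assay conditions.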